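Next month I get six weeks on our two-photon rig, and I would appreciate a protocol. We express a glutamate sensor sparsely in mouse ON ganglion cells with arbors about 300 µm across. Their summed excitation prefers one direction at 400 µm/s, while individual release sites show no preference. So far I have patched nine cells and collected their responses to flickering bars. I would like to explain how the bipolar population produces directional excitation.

Spend the six weeks mapping individual inputs in both space and time. Differences in field size, orientation or surround can yield nearly as much selectivity as differences in kinetics. Your patch recordings can reveal a kinetic gradient as a space-time tilt, but they sum overlapping inputs and can conceal the spatial alternatives.

1. Establish each cell's preferred direction, then image across its arbor. Draw small regions, since merged terminals look artificially wide.

2. Show independent black or white 20 µm bars perpendicular to the preferred axis. Choose an update interval of 20–200 ms from pilot responses, and continue until split-half estimates agree. Add other orientations to separate size from elongation.

3. Average each input's response after bar onset at every position in 20 ms bins. Take kinetics from the center position and width at half maximum from the profile at peak time. Use the flanks for surround strength, extent and timing.

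4. Regress every property on position along the preferred axis, accounting for cell and animal.

5. Compare with flashes and moving bars. From the entry side of preferred motion to the exit, a kinetic mechanism runs slow to fast. A size mechanism runs small to large, with matching flash kinetics but lengthening motion responses. An orientation mechanism turns long axes from perpendicular to parallel. Surround gradients may run either way and align peaks only during motion.

6. Sum the fitted inputs and predict held-out motion at several speeds. Calculate ΣR(θ)cos(θ)/ΣR(θ), where R is peak response and θ is the angle from preferred. Equalize one property at a time and record the drop in this index.

The rationale rests on optimized feedforward models, so detectability under imaging noise is unproven. Compare your split-half scatter with the gradient you hope to resolve. Inhibition could contribute more than any of these mechanisms, and glutamate imaging cannot exclude it.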